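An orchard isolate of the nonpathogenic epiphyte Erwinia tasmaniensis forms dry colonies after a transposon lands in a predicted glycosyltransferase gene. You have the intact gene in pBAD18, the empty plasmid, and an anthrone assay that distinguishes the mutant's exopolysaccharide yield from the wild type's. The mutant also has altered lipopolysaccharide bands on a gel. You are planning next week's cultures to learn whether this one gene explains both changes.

**1. Treat the arabinose-free culture as a main test, and also induce the construct in the wild type. Why do both?**

Leakage may provide enough enzyme for rescue, while the usual 0.2% arabinose can provide so much that production collapses again. Testing only induced mutants could therefore eliminate the correct gene. If induction harms the gene-bearing wild type relative to its vector control, a negative at that dose is inconclusive.

**2. What do you grow and calculate?**

Transform both backgrounds with each plasmid. Transfer uninduced starters into glucose-free medium containing 0, 0.0002, 0.002, 0.02 or 0.2% arabinose. Monitor growth, collect at equivalent phases, and normalize yields to density. Percent rescue at each dose equals 100 × (C − M)/(W − M), where C is the gene-bearing mutant and M and W are the vector-only mutant and wild type. Accept reproducible uninduced rescue, and choose the lowest effective dose with normal growth. If none works, try single-copy expression from the native promoter.

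**3. Will one dose correct both changes?**

It may not, so run gels across the series too. This advice rests on little evidence, and your gene or either phenotype may need induction.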